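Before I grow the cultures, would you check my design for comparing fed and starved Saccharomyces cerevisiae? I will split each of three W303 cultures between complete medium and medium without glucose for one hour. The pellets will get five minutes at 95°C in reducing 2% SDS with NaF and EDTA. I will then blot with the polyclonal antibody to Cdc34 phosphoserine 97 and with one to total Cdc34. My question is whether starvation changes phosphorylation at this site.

Your extraction needs replacing. It leaves phosphoserine 97 undetectable even with those inhibitors, so fed and starved cells could look identically blank. Glass-bead lysates show the band without enrichment. Heating in SDS is the first suspect, with incomplete release of phosphorylated Cdc34 and phosphatase activity during extraction both still in contention.

Collect all six samples at 4°C and freeze them straight away in liquid nitrogen. Wash each pellet in water, then add 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, supplemented with protease inhibitors. Break the cells with 0.5 mm acid-washed glass beads until protein reaches about 5 µg/µl, generally three times for one minute. Put about 50 µg into Laemmli buffer. It is prudent to load this unheated.

Confirm that the band is missing from a viable mutant without the site and from excess unphosphorylated recombinant Cdc34, and that truncation shifts it. Then base your starvation comparison on the phosphorylated-to-total ratios from these bead lysates.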